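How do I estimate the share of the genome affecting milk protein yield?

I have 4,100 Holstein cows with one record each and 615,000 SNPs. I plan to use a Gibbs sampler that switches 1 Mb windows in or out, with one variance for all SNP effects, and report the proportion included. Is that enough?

Best answer: At 150 SNPs per record, expect nearly every window to enter even if only a tenth matter, probably by fitting noise. Window-specific variances just leave the proportion near its start.

Simulate traits with a known proportion on your cows' genotypes. Fit the common-variance model to all SNPs and to about 50,000 evenly spaced ones, starting each at 0.04 and 0.4. If the full panel recovers the truth, estimate directly. If neither does, report several assumed proportions. If only the thinned panel does, try estimating there and fixing that value in your full-density run.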